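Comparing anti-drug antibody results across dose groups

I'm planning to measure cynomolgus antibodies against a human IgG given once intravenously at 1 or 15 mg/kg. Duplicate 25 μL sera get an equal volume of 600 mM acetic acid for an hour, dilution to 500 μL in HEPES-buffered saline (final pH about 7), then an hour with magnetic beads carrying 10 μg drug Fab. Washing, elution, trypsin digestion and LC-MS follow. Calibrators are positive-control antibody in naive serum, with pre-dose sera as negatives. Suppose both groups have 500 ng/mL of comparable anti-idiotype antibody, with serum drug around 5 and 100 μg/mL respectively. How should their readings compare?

Acid separates antibody from drug, but the drug stays in the tube and can bind again at pH 7. Whether that matters depends on its amount and how quickly it rebinds.

A 25 μL sample contains about 0.08 pmol of anti-drug antibody. At 5 μg/mL, serum drug contributes roughly 1.7 pmol of Fab arms, and at 100 μg/mL roughly 33 pmol. The beads carry about 200 pmol of Fab, giving a 120-fold excess in the low-dose group but only sixfold in the high-dose group. Both margins will be smaller in practice, because some immobilized Fab is inaccessible.

Even ideal competition would give about 99% versus 86% capture, and your sequence favours the soluble drug because neutralization comes before the beads. High-dose samples then contain about 70 nM drug sites, enough at typical association rates to re-form complexes in seconds to minutes. Rebinding is twenty times slower in low-dose samples. Tight complexes may exchange little during the hour with beads, so antibody with both arms occupied is washed away. Your drug-free calibrators do not share this loss and cannot correct it.

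Neutralize with the beads already present, increase their capacity, and measure recovery of 500 ng/mL control antibody at both drug concentrations to establish the size of the bias. As planned, the low-dose group should read nearer 500 ng/mL, and the high-dose group will read lower, possibly substantially, despite having the same antibody concentration.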